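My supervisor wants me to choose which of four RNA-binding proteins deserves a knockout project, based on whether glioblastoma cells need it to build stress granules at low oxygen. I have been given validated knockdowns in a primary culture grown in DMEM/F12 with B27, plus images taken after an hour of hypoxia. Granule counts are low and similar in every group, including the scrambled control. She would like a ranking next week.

I cannot rank knockdowns until the control responds. DMEM/F12 supplies about 0.5 mM pyruvate, which can block hypoxic granules and so hide any differences. I will repeat the exposure, washing every group, including normoxic controls, into pyruvate-free, serum-free, high-glucose DMEM with glutamine an hour earlier. After one hour below 1% oxygen, I will fix at once. Support for this effect is slim, so extra scrambled wells will get 1 mM pyruvate back to test it. Once control cells form granules reliably, I can ask which knockdown reduces them most.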